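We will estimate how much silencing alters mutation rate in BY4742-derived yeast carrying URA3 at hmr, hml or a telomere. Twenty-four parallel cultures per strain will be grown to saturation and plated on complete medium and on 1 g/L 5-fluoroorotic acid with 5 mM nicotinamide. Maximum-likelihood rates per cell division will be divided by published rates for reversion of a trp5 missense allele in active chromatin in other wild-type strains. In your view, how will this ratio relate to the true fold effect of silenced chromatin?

Nicotinamide lifts Sir2-dependent silencing on the plates, so 5-fluoroorotic acid selects true URA3 loss-of-function mutants. These arise from many substitutions and frameshifts across roughly 800 base pairs, whereas trp5 reversion requires a specific change at essentially one base. Could that mismatch rival the chromatin effect? Target size alone should raise the URA3 rate by very roughly a hundredfold, and strain and laboratory differences add further uncertainty in either direction.

The ratio will therefore greatly overestimate the effect of silencing, and would be large even if silencing did nothing. Measure URA3 at each same locus in matched SIR3 and sir3-deleted strains, assayed in parallel, and use that ratio instead.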